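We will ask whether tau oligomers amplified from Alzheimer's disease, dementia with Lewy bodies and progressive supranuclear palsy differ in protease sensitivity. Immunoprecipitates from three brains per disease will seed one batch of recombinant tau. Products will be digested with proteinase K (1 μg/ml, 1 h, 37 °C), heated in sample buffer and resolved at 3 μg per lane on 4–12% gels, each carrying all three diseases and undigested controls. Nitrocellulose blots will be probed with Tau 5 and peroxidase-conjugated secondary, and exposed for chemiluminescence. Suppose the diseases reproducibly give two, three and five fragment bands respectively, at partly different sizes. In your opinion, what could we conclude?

Because every product is made from the same recombinant tau, all offer the same potential cleavage sites. Different fragments should therefore reflect which sites are accessible. Proteinase K at 1 μg/ml is about 35 nM, while 3 μg of tau in an assumed 10–20 μl is roughly 3–7 μM. With one enzyme per hundred or so substrates and an hour of turnover, exposed tau should be cut extensively. Small differences in digestion rate are unlikely to sort nine brains by diagnosis.

I did consider whether exposure could create the band counts. Three micrograms is a generous load for chemiluminescence, so strong neighbouring bands could merge, while a short exposure could miss weak ones. However, a fragment holding just 1% of the load is roughly 30 ng, normally easy to detect, and all three diseases share each blot and exposure. To explain your result, one common pattern would have to differ greatly in intensity by disease and also appear at different positions. Merging can shift an apparent band centre slightly, but it is unlikely to produce reproducibly distinct sizes. A short and a long exposure would readily confirm the counts.

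I would conclude that the amplified oligomers differ in their protease cleavage patterns according to the disease of origin, supporting distinct, seed-templated conformations. That is consistent with different tau strains, although it directly characterizes the amplified products. Tau 5 shows only fragments retaining its central epitope, so treat the two, three and five bands as fingerprints, without using their number to rank overall resistance.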